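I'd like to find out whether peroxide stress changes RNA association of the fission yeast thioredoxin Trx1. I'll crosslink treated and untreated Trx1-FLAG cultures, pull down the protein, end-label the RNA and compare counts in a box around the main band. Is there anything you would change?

Yes, widen the analysis, because your box could miss label on a scarce, slower form. Whether that happens beyond Cyp4, where it hasn't been quantified, is an open question. Blot the radioactive membrane for FLAG and score every reactive band in each condition against matched untagged and no-UV samples. Before calling anything a stress-related subpopulation, particularly a faster band, exclude cleavage by comparing immediate denaturing lysis with progressively older lysate. Counts also depend on labeling efficiency, so an empty box doesn't prove inactivity. Report the peroxide comparison band by band.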